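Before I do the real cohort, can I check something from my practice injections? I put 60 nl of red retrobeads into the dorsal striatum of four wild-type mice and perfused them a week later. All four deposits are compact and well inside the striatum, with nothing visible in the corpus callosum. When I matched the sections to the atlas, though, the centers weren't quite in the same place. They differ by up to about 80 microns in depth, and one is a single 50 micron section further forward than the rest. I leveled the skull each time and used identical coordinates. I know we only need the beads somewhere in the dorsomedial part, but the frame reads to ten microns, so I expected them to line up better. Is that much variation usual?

Yes, that is usual, and agreement within 80 microns across four mice is good injecting. Scatter of 100 to 200 microns is common even in practiced hands.

The ten micron readout tells you where the manipulator is, but several other things affect where the deposit appears:

- Brains differ slightly in size and in their position relative to bregma.
- Judging bregma and the brain surface easily adds a few tens of microns.
- Fixation, cutting angle and atlas matching add their own error, so a difference of one 50 micron section is at the limit of what you can measure.

The dorsomedial striatum is much larger than your scatter, and you have compact deposits with no visible beads in the callosum, which is what matters for interpreting the tracing. Go ahead with the real cohort using the same coordinates, volume and technique, and keep checking each injection site as you have here.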